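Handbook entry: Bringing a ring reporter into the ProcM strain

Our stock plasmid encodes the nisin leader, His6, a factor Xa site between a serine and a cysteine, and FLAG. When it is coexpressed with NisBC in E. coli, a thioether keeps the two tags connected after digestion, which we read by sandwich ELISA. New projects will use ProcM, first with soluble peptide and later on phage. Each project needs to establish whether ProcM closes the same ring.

1. Inspect everything after the leader, including tags and linkers, for dense charge near the ring. All of it is substrate. Changing only the leader and enzyme can give no cyclization, even though ProcM accepts many natural cores.

2. Build the ProcM version with its matching leader, His6 and HA. This is the choice that matters most, because acidic, highly charged FLAG can prevent ring formation where the more neutral HA permits it. Run the FLAG version alongside, expecting that it may fail.

3. Split each sample for factor Xa digestion and mock digestion. Capture by one tag and detect the other, so that only linked tags count. Percent resistance is 100 × digested signal / mock-digested signal.

4. Measure background by omitting ProcM and by changing each ring-forming residue to alanine, since uncut linear peptide also gives signal. Test threonine in place of serine too. Dehydrated threonine cyclizes less readily on its own, so reduced but persistent resistance supports enzymatic closure.

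5. If resistance stays at background, exchange any remaining charged tags before altering the ring or dropping ProcM. An unsuitable tag makes a working enzyme look inactive. If that fails, test a natural substrate and look for a loss of 18 Da per dehydration. Confirm rings by fragmentation, because cyclization does not change mass.

6. Repeat the assay in the final fusion. For phage, join the precursor through a linker to the C-terminus of pIII, which stays in the cytoplasm with the enzyme before assembly. Expect conventional Sec-exported N-terminal fusions to fail, probably because export outruns modification or excludes cyclized peptide.

The preference for HA rests on a single reporter design. Charge has not been separated from other sequence effects, no threshold is known, and either dehydration or cyclization could be blocked. For other enzymes or more distant tag positions, compare tags directly.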